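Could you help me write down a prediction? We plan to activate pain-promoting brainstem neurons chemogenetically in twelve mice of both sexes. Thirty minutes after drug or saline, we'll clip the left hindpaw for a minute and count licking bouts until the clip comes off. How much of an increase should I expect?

You are counting one of several things an animal can do with the same minute. When a response intensifies, it can change form, and the action being counted may lose time to another.

Here the other action is shaking the clipped paw. Activating such neurons can increase shaking while licking bouts fall, probably because a paw in motion is hard to lick. The evidence is limited, so I wouldn't promise a size, but your count could well go down and make greater pain look like relief.

Time shaking as a main outcome alongside licking, reporting seconds and bouts for both. Film a baseline after dosing, and keep scoring for about five minutes after you remove the clip, since sensitized mice go on licking while controls soon stop. The prediction I would write down is more shaking during the pinch and longer licking after it, with licking during the pinch possibly reduced.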